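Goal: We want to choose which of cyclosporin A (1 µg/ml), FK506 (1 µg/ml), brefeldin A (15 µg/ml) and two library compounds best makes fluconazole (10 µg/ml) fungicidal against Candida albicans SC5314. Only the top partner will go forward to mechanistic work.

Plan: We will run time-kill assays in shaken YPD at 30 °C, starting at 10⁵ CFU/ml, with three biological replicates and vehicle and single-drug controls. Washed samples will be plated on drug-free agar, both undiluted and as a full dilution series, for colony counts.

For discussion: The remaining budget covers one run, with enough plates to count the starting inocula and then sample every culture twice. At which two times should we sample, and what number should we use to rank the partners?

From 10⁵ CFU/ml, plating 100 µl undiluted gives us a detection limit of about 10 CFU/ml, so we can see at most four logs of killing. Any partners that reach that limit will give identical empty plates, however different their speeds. An earlier sample could separate such partners, but would the faster killer necessarily keep the count down? We dose only once, in rich medium, and Candida can keep growing slowly in fluconazole. If a partner loses activity or a few survivors adapt, a culture that looks nearly clear after one day could fill up again. At 48 hours that recovery might still be too small to recognize. Even averaging early and late counts could reward a combination that ultimately fails, so the late count should decide.

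We should sample at 24 and 72 hours and rank by the log10 fall in CFU/ml from each culture's inoculum to 72 hours, averaged across replicates. Three logs will count as fungicidal, provided the partner alone does not explain it. The 24 hour sample allows time for fluconazole to act and will show whether a poor finisher killed early and then rebounded. Partners below detection at 72 hours are tied for lasting killing, and only among those would we let the earlier count guide our choice.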